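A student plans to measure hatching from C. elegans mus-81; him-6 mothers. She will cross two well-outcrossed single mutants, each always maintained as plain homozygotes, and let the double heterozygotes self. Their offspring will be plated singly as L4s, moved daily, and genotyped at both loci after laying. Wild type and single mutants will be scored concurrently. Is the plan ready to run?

**Model answer.** Misidentified mothers are not a concern, since each is genotyped.

All the mothers come through one breeding scheme, and anything that a scheme contributes can be mistaken for an effect of the mutations. This genotype is a known example: homozygotes from him-6/nT1 parents give no viable progeny, whereas those from mus-81/hT2; him-6 parents give about 15–20%. The reason is unknown, but a parental balancer can only matter if the parents had one. This pedigree contains none.

The plan can therefore run as written, with no extra stock to build. She should plate enough animals to allow for only about one in sixteen being doubly homozygous, and calculate the fraction of eggs hatching from those mothers. She should then compare it with the product of the single-mutant viabilities, about 36%. A value clearly below that indicates a synthetic reduction.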